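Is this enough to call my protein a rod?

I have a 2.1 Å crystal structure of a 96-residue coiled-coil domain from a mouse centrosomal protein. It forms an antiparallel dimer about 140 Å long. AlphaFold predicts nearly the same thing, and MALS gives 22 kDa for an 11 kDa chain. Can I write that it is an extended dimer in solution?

Most people would superimpose the prediction, cite the mass and stop. But helix packings differ little in energy, so crystallisation and AlphaFold can pick the same wrong one, and two folded-back hairpins weigh exactly what your rod does.

First collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data. Read the length from the distance distribution, P(r), and obtain the cross-sectional radius by fitting ln[qI(q)] = constant − q²Rc²/2, keeping qRc below 1.3. Your rod should give roughly 140 Å and 8–9 Å. About 70 Å and 10–14 Å suggests a four-helix dimer of hairpins.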